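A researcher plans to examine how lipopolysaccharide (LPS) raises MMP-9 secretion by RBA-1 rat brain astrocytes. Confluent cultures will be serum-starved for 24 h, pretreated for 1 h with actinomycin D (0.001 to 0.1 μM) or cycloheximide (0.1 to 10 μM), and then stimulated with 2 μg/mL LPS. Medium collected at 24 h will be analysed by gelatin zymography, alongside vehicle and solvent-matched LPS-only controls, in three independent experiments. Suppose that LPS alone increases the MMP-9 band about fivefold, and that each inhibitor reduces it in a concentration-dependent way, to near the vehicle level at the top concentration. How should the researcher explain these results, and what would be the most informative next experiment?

I start with what this inhibitor test relies on. It works best in cultured cells that make a protein on demand and tolerate a temporary block of synthesis. Neutrophils would behave differently because they release MMP-9 from stored granules, but astrocytes largely synthesise it after stimulation. Zymography also needs a low gelatinase background, which serum-free medium provides. Serum withdrawal removes proteins that help present LPS, but the fivefold response shows that this dose is sufficient.

I am less sure about tolerance, since these starved cells spend 25 hours with the inhibitors. Could the band fade because they die? To explain a fall from fivefold to baseline, roughly 80% of the secreting capacity would have to be lost early in the collection. Some injury at the top concentrations is plausible, but destruction on that scale in a confluent, quiescent astrocyte line is unlikely and would be conspicuous. These concentrations are in the range where the drugs inhibit their intended targets. I would check viability with LPS plus each top dose. The constitutive MMP-2 band is helpful too, although it may fall simply because its own synthesis is blocked.

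I also ask whose synthesis is required. Both drugs act globally, so the result could reflect a need to make MMP-9 itself, an upstream factor such as c-Fos, or a secreted cytokine. It does not distinguish faster MMP-9 transcription from stabilisation of a continuously made message.

I would explain the results as showing that LPS-induced MMP-9 secretion requires ongoing transcription and new protein synthesis, most likely through induction of the MMP-9 gene rather than release of a stored pool. The most informative next experiment is an RT-qPCR time course over roughly 2 to 24 hours, measuring mature and unspliced MMP-9 RNA, with cycloheximide included at the earlier times. A rise in unspliced RNA would support transcriptional activation, and its loss with cycloheximide would point to a newly made intermediate.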